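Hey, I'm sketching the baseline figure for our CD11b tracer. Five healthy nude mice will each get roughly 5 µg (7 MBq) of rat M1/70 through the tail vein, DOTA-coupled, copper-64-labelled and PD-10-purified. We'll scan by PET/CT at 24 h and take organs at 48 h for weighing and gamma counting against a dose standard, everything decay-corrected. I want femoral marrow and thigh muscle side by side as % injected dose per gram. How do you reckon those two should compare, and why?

I'll start with where the antigen is. M1/70 binds mouse CD11b, and marrow is packed with neutrophils, monocytes and their precursors, behind sinusoids that let IgG through easily. Nude mice lack mature T cells but keep these populations. Resting muscle has few myeloid cells, a small blood volume and tight capillaries.

Could preparation spoil that contrast? DOTA coupling modifies lysines, and labelling exposes the antibody to mild acid, warmth and radiolysis. Binding would have to be largely destroyed to erase the difference, which is unlikely under ordinary conditions. The PD-10 removes free copper but leaves aggregates. Those can lodge in marrow, although they mostly go to liver and spleen. Copper released from DOTA in vivo also goes mainly to liver and isn't a strong bone seeker, so I don't expect it to create the marrow signal.

What else does the antibody do? It is a rat IgG2b that can block CD11b and engage Fc receptors, so I wonder about losing the target cells. But 5 µg, about 33 pmol, is far below usual blocking or depleting doses, and 48 hours is too soon for a meaningful anti-rat response, especially in nude mice. Spleen and circulating cells will compete for this small dose, but marrow is itself a major accessible sink, and faster blood clearance lowers muscle background.

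Then there's the harvest. Counting a whole femur dilutes marrow activity with bone mass, perhaps severalfold, while flushed marrow is hard to weigh. That affects the bar's height and label, but shouldn't reverse the order. About 7% of the copper-64 remains at 48 hours, which is ample for counting.

I'd draw marrow far above muscle, roughly tenfold or more, because of its dense, accessible CD11b-positive cells. As rough placeholders, I'd use 10 %ID/g or higher for isolated marrow and 1 %ID/g or less for muscle, with the same ordering on the 24-hour PET.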